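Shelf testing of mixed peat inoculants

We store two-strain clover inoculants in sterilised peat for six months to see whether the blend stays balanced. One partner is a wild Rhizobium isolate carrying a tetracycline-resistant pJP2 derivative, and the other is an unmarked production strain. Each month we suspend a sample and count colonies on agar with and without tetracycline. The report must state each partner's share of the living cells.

The usual approach assigns resistant colonies to the isolate and the remainder to its partner. However, some wild Rhizobium isolates readily lose even plasmids stabilised by RK2 par genes. If half the isolate's cells do so, a balanced blend reads as one to three.

1. Passage every marked isolate alone for about 20 antibiotic-free generations, plate on plain agar, and patch at least 100 colonies onto tetracycline. Stability in one host does not establish it in another.
2. Store single-strain packets alongside the blends and measure their resistant fraction, r, at each sampling. Broth may not predict behaviour in peat. Values near 100% need no correction.
3. Where loss appears, type the blend's sensitive colonies by strain-specific PCR or fingerprinting, because plasmid-free cells and the partner both fail on tetracycline.
4. If typing is impossible, use resistant count divided by r as an approximation. Do this before subtracting, or the partner's count stays inflated.
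5. Retest very unstable isolates with a chromosomal marker validated against the parent, because large corrections are unreliable.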